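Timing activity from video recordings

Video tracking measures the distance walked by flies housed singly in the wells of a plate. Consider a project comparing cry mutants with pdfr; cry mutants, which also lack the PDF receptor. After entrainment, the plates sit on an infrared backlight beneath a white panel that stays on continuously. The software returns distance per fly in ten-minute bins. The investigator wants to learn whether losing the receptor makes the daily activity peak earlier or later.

The white panel must be treated as an experimental variable. Flies lacking CRY continue to receive light through the visual system, and without PDF signaling their activity phase varies with its intensity, for reasons that remain unsettled. Receptor mutants may lag controls by hours under a dim panel and show no lag under a bright one. In cry Pdf flies, the lag can even become a lead. Because cry controls stay nearly fixed, a recording at one setting looks trustworthy, whether it comes from a camera or a beam counter.

Prepare plates at approximately 30, 300 and 1,000 lux, with about 30 flies per genotype at each level. Take light readings where the flies sit, under the lid. Use identical entrainment and check that brighter panels do not warm the wells. Document the lamp and preferably its irradiance, since equal lux from different spectra need not be equivalent to a fly.

Film for nine days. Fit a cosine to each animal's distance trace on day two and use its maximum as the phase. Later estimates are unreliable because double-mutant rhythms die away after four or five cycles. Tabulate rhythmicity and period by condition as well. More than half of the double mutants may be arrhythmic over days three to nine, and periods roughly two hours shorter than those of controls contribute drift even to early peaks.

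For each level, find the circular mean of each genotype and compute ((mutant − control + 12) mod 24) − 12. Resample flies with replacement within groups to obtain confidence intervals for the change in this difference between levels. Insert intermediate levels wherever a jump nears twelve hours. Then run the series again, as separate runs can disagree by two or three hours.

Conclude that receptor loss generally advances or delays activity only when all intensities agree in sign. Otherwise, give each result with its intensity. Movement alone does not establish a shift of the molecular clock.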